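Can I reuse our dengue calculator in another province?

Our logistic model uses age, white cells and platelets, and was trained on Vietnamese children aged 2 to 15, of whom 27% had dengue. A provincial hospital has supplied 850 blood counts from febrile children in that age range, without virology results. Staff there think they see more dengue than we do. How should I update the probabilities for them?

Get virology first. Have 100 to 400 consecutive eligible children tested, whatever the calculator says, to measure the dengue fraction π within about ten to five percentage points respectively. Then add ln[π/(1 − π)] − ln(0.27/0.73) to your intercept.

Estimating π from the 850 counts is unreliable. Expectation-maximisation can overshoot by a fifth or more because it treats other hospital differences as extra dengue. Averaging predictions may be less biased but gravitates towards 27%. Errors vary between sites, so verify the updated calculator on separately confirmed children.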